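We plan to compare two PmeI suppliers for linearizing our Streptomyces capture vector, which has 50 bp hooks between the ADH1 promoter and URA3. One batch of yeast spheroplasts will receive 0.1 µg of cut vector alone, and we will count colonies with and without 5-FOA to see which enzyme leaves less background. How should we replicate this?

Variation between spheroplast batches needn't worry you, since both enzymes share one. Your hooks do catch the eye, because they are kept short to fit inside a selection cassette. Homology cramped like that can fail to capture a cluster, probably through poor recombination, and the remedy then is 1 kb arms flanking the whole cassette, with the cut still between promoter and gene.

That weakness only matters when there is a target to capture, however, and your cells receive vector alone. However badly the hooks might retrieve a cluster, they can't change which enzyme wins. Keep the vector, make three independent digests per supplier, and split each transformation between the two media. Treat the digest as your replicate.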